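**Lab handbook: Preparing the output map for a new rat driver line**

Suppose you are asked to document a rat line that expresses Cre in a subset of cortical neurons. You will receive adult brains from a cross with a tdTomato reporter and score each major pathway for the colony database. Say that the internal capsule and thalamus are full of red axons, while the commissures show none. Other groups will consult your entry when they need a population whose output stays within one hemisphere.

Enter the labeled pathways directly, but trace the cells virally before describing their output as one-sided. In mice, a reporter cross can label one pathway heavily and leave another blank even though a Cre-dependent virus reveals it. That is reason to check this rat line, where the outcome is unknown. A bright internal capsule does not show that commissural fibers would be visible.

1. Inject a Cre-dependent GFP virus into one hemisphere of reporter-crossed animals, so that green fibers on the other side have a clear origin. Start from the mouse recipe of 200 nL of AAV2-CAG-Flex-ArchT-GFP, choosing a titer and adapting the volume for rats. Deliver it slowly and wait five minutes before withdrawal to limit backflow.
2. Give a Cre-negative littermate the same injection. This exposes expression that does not require Cre.
3. Cover several source areas and include large, strongly expressing injections, because one site may not reveal a pathway. Map the spread so you know which areas and layers contributed.
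4. Allow three to four weeks for expression. Perfuse with 4% formaldehyde and postfix for 24 hours to preserve the tissue.
5. Image serially so that the whole route is sampled. Two-photon tomography at 910 nm, with 1 μm pixels and planes every 50 μm, is one option.
6. Examine the opposite cortex as well as the commissures, starting across from the injection. Branches can be detectable without a recognizable crossing.
7. Confirm that green cell bodies contain tdTomato and that the control brain is blank, since virus in unintended cells could create a false pathway. If either test fails, lower the dose and repeat.

When crossed axons pass these checks, add the projection to the database. When none appear, enter "not detected," followed by the areas and injection sizes.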